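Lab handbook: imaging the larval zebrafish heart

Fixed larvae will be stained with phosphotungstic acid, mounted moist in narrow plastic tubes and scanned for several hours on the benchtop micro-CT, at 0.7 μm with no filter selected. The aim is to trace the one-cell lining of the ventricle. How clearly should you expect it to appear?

Most people would mount firmly and trust drift correction, but realignment cannot undo deformation. Chick embryos in cocoa butter can show more blur, more collapse and fainter linings in bare tubes than in wrapped ones. For zebrafish, check that risk.

1. Wrap the tube in three layers of aluminised Mylar, which probably helps by reflecting source heat.
2. Set exposure afterwards, since Mylar filters X-rays.
3. Keep drift correction to handle shifts.
4. Scan two spares wrapped and bare, in opposite orders at identical settings, since damage can persist. Adopt wrapping if sharpness and signal improve both times.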